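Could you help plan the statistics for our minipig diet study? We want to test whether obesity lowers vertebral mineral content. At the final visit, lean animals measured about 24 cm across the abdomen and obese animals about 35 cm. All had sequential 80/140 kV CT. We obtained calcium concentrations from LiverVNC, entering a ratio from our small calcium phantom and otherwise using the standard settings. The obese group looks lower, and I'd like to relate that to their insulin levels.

Reprocess the scans before fitting anything, because body size alone could create that difference. LiverVNC applies a size adjustment meant for iodine, which is excessive for calcium. In your larger pigs it could leave mineral unsubtracted and lose roughly a fifth of the concentration, while affecting lean pigs less.

1. Scan a calcium series and a blank in phantoms spanning your animals' sizes. At each size, take the slope of low-kV HU against high-kV HU.
2. Inspect the trend, as evidence across scanners is lacking. Sequential ratios can increase with girth, whereas split-filter ratios can decrease, and their corrected results can hit either HU limit.
3. Deselect the iodine beam-hardening correction and use the slope matching each pig. You need both changes, since a shared ratio still leaves a size bias.
4. Using basis materials suited to the background, calibrate enhancement against mg/ml at every size.
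5. Confirm that the standards' virtual non-contrast values match the blank. Lower the ratio if they climb with concentration, and raise it if they sink.

Then model the new concentrations against diet and insulin. Adding girth as a covariate cannot replace this work, because girth is so closely tied to diet.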